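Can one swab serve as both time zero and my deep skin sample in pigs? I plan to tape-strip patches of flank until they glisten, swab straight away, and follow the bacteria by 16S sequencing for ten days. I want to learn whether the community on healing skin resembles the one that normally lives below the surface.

Pick your baseline depth separately from your wound depth. On healthy human buttock skin, about 15 strips can leave no bacterial DNA detectable by swab and qPCR. Labs disagree on this, and for pigs it is a risk to test.

In a few animals, swab separate patches at 0, 5, 10, 15 and 30 strips and at glistening. Run 16S qPCR beside swab, tape and extraction blanks. Keep a surface baseline, try the deepest level reliably above blanks as your deep reference, and make the wounds on other patches.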